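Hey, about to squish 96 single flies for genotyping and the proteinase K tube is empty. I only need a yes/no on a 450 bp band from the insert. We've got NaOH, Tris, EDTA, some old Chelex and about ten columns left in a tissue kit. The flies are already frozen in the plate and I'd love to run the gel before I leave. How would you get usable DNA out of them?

Use alkaline lysis (HotSHOT). It needs no proteinase K, works well for a 450 bp product and should have you setting up PCR within an hour.

Make 10 ml of 25 mM NaOH with 0.2 mM EDTA (250 µl of 1 M NaOH and 4 µl of 0.5 M EDTA in water). Add 50 µl per well and crush each fly with a fresh tip. Seal tightly, spin down and heat at 95°C for 20 to 30 minutes. Cool, spin again before unsealing to avoid cross-contamination, and mix in 50 µl of 40 mM Tris-HCl. The usual neutraliser is made from the hydrochloride salt, unadjusted at about pH 5. If you only have pH 7.5 to 8 stock, use that at 100 mM.

Pellet the debris and use 1 µl of supernatant in a 20 µl PCR for 35 cycles. Include a known carrier, a non-carrier and a water control in a spare strip. If you have compatible primers for an endogenous gene giving a different size, add them so a failed prep isn't scored as a negative.

If bands are weak or missing, dilute the lysate 1:5 to 1:10 and repeat, as fly debris and eye pigment inhibit PCR. Skip the Chelex, and save the columns for cleaning up any stubborn samples that matter.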